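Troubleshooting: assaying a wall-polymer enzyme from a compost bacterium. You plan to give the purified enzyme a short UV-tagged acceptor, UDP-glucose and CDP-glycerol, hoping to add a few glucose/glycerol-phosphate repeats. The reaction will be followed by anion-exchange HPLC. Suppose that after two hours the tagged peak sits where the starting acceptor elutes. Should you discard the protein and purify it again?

Keep the protein, and run the same reaction on a high-percentage polyacrylamide gel.

Each repeat adds a phosphate, so it is natural to expect later peaks. However, short tagged acceptors extended with galactose/glycerol-phosphate repeats by Cps7D gain several repeats with little change in retention on CarboPac PA100 with NaCl at pH 8. Galactose moves the acceptor earlier, glycerol-phosphate moves it later, and the two shifts roughly cancel. Whether a glucose repeat does the same is unsettled, so treat your unmoved peak as inconclusive. PAGE separates by size and charge, whatever happens on the column.

1. Prepare three samples: the complete reaction, unreacted acceptor, and a reaction with enzyme and both donors but no acceptor. Incubate the last for the same two hours. It matters because any untagged polymer that the enzyme makes from scratch also stains and could pass for extended acceptor.
2. As a starting point for loading, mix 10 µl of each sample with 10 µl of 2 M sucrose.
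3. Run the samples side by side on a 25% gel.
4. Stain with Alcian blue/silver.
5. Look for products in the complete reaction that are absent from both comparison lanes. These show acceptor-dependent extension. Do not convert the bands into repeat numbers, because resolution at one to five repeats is not established.
6. If there are no such products, incubate enzyme and acceptor with UDP-glucose alone and, separately, with CDP-glycerol alone. Compare each with the starting acceptor by HPLC. A single transfer has no opposing transfer to offset it, so a shift in either direction points to activity.

If the gel shows acceptor-dependent products, keep using this preparation and score its short extensions by PAGE. Purify fresh enzyme only when the gel and both single-donor reactions are negative.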